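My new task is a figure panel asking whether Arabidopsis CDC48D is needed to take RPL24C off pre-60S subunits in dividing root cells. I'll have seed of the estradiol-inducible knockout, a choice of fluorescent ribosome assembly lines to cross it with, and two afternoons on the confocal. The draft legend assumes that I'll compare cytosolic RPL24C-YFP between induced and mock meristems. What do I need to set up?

I'd be waiting for a rise that won't come. That fusion's bright cytosolic signal weakens after CDC48D knockout, whereas native RPL24C piles up in cytosolic 60S fractions from knockout callus. Masking by the baseline and interference by the tag are both only possibilities.

YFP-NOG1-1 gives me a usable, if indirect, readout. I'll induce at five days with 5 µM β-estradiol, confirm the knockout, and score background-subtracted cytosolic gain over identically imaged mocks three days later. That goes in the panel, and I'll book 60S mass spectrometry to address RPL24C itself.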